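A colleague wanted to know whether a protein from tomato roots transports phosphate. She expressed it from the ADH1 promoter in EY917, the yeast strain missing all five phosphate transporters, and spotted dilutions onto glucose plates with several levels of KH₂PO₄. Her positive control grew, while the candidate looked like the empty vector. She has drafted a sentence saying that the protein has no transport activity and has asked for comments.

The controls are sound, but the sentence goes too far. Her plates show that the protein cannot supply enough phosphorus to support yeast unaided. It might still import some. With 1 mM glycerol-3-phosphate (G3P) covering basal needs, that small import could put it ahead of the empty vector. She should run supplemented and unsupplemented plates together before concluding anything.

For the repeat, I recommend a pH 5.8 base of phosphate-free yeast nitrogen base, ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose. Her promoter works on glucose, and galactose must stay out because it would switch on any galactose-inducible PHO84 rescue plasmid. She needs two sets at 0, 0.1, 1 and 10 mM KH₂PO₄, balanced with KCl. One set receives the G3P, filter-sterilized and added to cooled medium to limit hydrolysis.

The cells should first reach an OD₆₀₀ of 1 in selective medium with 1 mM G3P. After a wash and four phosphorus-free hours, she should adjust them to 0.5 and spot 5 µL of each tenfold dilution. The vector-only mutant, the known transporter and vector-only wild type belong on all plates. At 28°C, the G3P set is ready in roughly three days, while the other deserves up to six.

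G3P feeds the negative control as well, so she must judge the candidate's lead within each plate, wherever the controls differ most clearly. Rescue without G3P would be strongest. A lead confined to G3P plates suggests weak transport if it depends on phosphate, whereas the same lead on G3P alone does not establish transport.

Any lead should be checked in three or more independent liquid cultures with 1 mM each of G3P and phosphate. She should look for better growth than the vector over about 28 hours, and more total phosphorus per dry mass in washed cells taken at an OD₆₀₀ of 1. Support for the supplement comes from few proteins, so proof requires radiolabeled uptake. Function in tomato remains a separate question.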